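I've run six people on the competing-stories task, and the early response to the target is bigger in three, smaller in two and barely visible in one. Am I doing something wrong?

Probably not. Attention effects on the early response are small at best, so three up, two down and one unclear is what noise alone could give. Before running more, I'd check three things:

1. Compare odd and even trials for each person. If they differ as much as target and ignored do, you need more data, often 40 minutes or more.
2. Compare the same passages attended and ignored, since voice and story differences can swamp attention. If the traces separate before zero lag, try zeroing the EEG during either talker's long pauses, whose cortical responses can shift the baseline.
3. For the faint response, check muscle noise, earphone fit and audio timing, then try clicks if it's still unclear.

If comprehension is good and the cortical response near 100 ms favors the target, the task is working. Fix your sample size and a noise-based exclusion rule now, and carry on.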